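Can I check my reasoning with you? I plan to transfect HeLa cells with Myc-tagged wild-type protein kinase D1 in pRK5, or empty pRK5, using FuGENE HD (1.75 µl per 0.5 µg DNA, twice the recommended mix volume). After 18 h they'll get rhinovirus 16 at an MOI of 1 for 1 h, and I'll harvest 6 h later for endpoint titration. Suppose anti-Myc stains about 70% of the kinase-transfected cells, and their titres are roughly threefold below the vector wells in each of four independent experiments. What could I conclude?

You could conclude that overexpressing protein kinase D1 lowers the infectious yield of rhinovirus 16 in HeLa cells by roughly threefold over a single cycle.

My first thought is whether the transfection itself could do that, since a double volume of mix can stress cells and plasmid DNA can trigger antiviral responses. But to create your difference, it would have to hit the kinase wells harder than the controls. Your vector wells get the same reagent, the same mass of DNA and the same backbone for the same 18 hours. Whatever that costs in virus yield is already in the baseline you are comparing against, so it doesn't explain the gap.

Then there is the size of the effect. Threefold is about half a log, which would be unconvincing in one endpoint titration, but seeing it in each of four independent experiments is persuasive. I would analyse the log titres, paired by experiment, and report the mean fold change with its confidence interval.

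The staining helps too, because it confirms that most cells express the protein. The roughly 30% that don't stain can presumably still make virus, and that alone would leave you near a third of the control yield. So the suppression within expressing cells is probably considerably stronger than the whole-well figure suggests.

I'd write it up as reduced virus production on PKD1 overexpression, relative to empty vector.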